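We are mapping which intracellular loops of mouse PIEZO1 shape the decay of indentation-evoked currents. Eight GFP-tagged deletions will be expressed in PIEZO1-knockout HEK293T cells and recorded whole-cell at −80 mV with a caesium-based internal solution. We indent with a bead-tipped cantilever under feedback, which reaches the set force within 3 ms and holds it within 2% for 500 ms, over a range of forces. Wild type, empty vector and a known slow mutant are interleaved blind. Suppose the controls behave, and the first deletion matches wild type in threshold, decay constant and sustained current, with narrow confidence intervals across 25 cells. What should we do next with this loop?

A deletion that changes nothing is informative only if our recording could have seen a change, so we should ask what might make two different channels look alike.

The stimulus is the first candidate. Under constant force a cell creeps, so the bead keeps sinking and membrane tension need not stay constant. Our decay could thus mix inactivation with mechanical relaxation or continued recruitment of channels. However, both constructs face the same mechanics, and the known slow mutant reads as slow on this rig, which shows that gating reaches the measurement. A 3 ms rise is also short against the usual wild-type decay of roughly 10 to 20 ms at this voltage, leaving room to see appreciable acceleration. Matching thresholds and sustained currents make a concealed difference less plausible still.

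Could something other than the deletion be carrying the current? In ordinary HEK293T cells we might wonder about native subunits joining the trimer, but ours lack PIEZO1 and the empty vector is quiet. Protein stranded in the endoplasmic reticulum would glow without contributing, which might reduce amplitude, but would not give the surface channels normal kinetics. Caesium suppresses potassium currents that could distort the tail.

Whole-cell dialysis does wash out soluble factors, and the loop could matter with a partner these cells lack, or at positive voltages. Those possibilities limit how broadly we word the result, but they are different questions from the one this screen asks. Nor is noise hiding a sizeable effect, given narrow intervals from 25 cells recorded blind among interleaved controls. Smaller deletions or point substitutions within a segment we can remove outright would have little prospect of teaching us more.

We are confident enough to record this loop as dispensable for normal decay under these conditions, quoting the intervals as the bounds on any effect. We will do no further work on it now and move to the second deletion with the protocol unchanged.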